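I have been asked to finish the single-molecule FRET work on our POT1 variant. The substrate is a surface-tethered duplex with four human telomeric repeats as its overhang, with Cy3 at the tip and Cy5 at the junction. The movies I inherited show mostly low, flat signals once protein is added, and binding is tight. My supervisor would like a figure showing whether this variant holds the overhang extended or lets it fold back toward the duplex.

What would I see if the tip did come back, but landed several base pairs from Cy5? Possibly just these movies. Efficiency is E = 1/[1 + (r/R0)^6], where r is dye separation, and with a Förster radius R0 near 5.4 nm, only 2 nm separates 0.9 from 0.4. Tight binding doesn't settle it, since a protein can stay attached while the complex bends.

So my main job is to move the acceptor. Four or five base pairs carries it about 1.5 nm along the helix and almost to the other face.

1. I will leave Cy3 at the tip and compare Cy5 at the junction and about four and eight base pairs inside, under identical conditions. I can't assume the deepest will be best.

2. I will record bare DNA and the bound baseline for each, because moving the dye shifts both.

3. I will use frames of 100 ms or shorter and read hundreds of traces individually. Subsecond spikes in a minority of molecules would disappear in a pooled histogram.

4. I will report the fraction of dynamic traces, then compare their FRET distributions across positions. The widest reproducible range picks my construct for kinetics, and the highest FRET roughly marks the closest approach. Dye orientation and environment vary, so distances stay approximate.

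5. I will check that any spikes belong to the bound complex. They should survive washout and be independent of protein concentration, and binding should resist competitor DNA. Values above folded bare DNA would argue against simple refolding. Labeled protein would give me another check.

Quiet traces don't prove hidden looping, and the support for this approach comes from one system in vitro, so I have to find out for this variant. Until then, my caption can say only that no close tip-to-junction approach was detected at our time resolution, and that looping toward other sites remains possible.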